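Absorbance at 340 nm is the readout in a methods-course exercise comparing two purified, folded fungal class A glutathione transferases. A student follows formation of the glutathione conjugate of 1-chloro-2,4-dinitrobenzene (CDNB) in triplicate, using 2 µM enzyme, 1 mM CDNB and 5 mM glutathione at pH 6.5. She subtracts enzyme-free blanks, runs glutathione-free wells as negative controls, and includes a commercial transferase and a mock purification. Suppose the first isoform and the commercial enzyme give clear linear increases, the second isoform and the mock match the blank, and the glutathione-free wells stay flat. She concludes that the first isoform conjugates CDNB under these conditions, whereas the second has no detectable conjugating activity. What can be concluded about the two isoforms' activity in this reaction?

The CDNB assay was built around transferases that accept this small electrophile readily. It works because the conjugate absorbs at 340 nm and the uncatalysed reaction is slow at pH 6.5. The commercial enzyme shows that the reagents and detection work here, but I still need to see whether either fungal result could mislead.

Could the first isoform's signal be something else? Spontaneous conjugation will be appreciable with 5 mM glutathione, but the blank removes it. Precipitating protein or a direct reaction with CDNB should also show without glutathione, and those wells are flat. A host transferase carried through purification should appear in the mock, which matches the blank. So I can attribute the increase to the isoform.

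Could the second isoform be active but missed? At 2 µM, a fast enzyme might finish before the first reading and leave a flat trace. However, with an extinction coefficient near 9.6 per mM per cm, converting 1 mM CDNB would drive the absorbance off scale, which would hardly match the blank. A slow enzyme should show too, since just one turnover per minute would add about 0.02 absorbance units per minute over a 1 cm path. The protein is folded, so gross denaturation doesn't explain the result either.

What may not carry over from the classical enzymes is CDNB's role as a general substrate. A fungal isoform could prefer another electrophile, need a different pH or catalyse deglutathionylation instead. That would matter if she had called it inactive, but her claim concerns only detectable activity in this reaction.

Her conclusion stands without further controls. The first isoform catalyses glutathione conjugation of CDNB under these conditions, and the second has no detectable activity under the same conditions.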